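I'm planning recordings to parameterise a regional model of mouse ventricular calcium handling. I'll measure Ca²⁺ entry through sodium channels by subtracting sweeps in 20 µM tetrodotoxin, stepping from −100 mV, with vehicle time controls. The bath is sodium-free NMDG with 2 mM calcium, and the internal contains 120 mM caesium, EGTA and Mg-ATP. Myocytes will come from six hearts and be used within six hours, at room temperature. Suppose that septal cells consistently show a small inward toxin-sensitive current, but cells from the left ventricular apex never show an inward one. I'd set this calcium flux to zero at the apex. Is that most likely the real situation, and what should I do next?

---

What does the subtraction actually measure? It gives the net current through toxin-sensitive channels, whichever ions carry it. So I need to ask whether no inward current means no calcium entry.

Could the apex lack available channels? That seems very unlikely. Apical myocytes need sodium channels to fire, and holding at −100 mV should make many available. Could the toxin miss them? At 20 µM it should block most cardiac sodium channels. Drift is covered by the vehicle controls, and a pattern across six hearts argues against one poor isolation.

What else can pass through the pore? NMDG essentially cannot, but caesium can, weakly. You have 120 mM inside and none outside, against only 2 mM external calcium, which also permeates poorly. Outward caesium current could therefore match or exceed the inward calcium current. The toxin blocks both. The difference trace could be flat or outward while calcium is still entering. A modest regional difference in selectivity could tip that balance, and lower channel density could bury the small remainder in noise.

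Is the septal signal certainly calcium, then? Not quite. Trace sodium could also give an inward toxin-sensitive current. A shared bath makes that a weaker explanation for the regional pattern. Even if the current is calcium, opposing caesium would make it an underestimate.

I think a true zero at the apex is unlikely, and I would not put it in the model. Masking by caesium is my leading explanation, though I am less sure of that. Next, replace internal caesium with NMDG and repeat the voltage series in both regions. In those recordings, vary external calcium to check that the current follows it. If an inward apical current appears, fit both regions from the new data. If none does, enter your detection limit as an upper bound.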